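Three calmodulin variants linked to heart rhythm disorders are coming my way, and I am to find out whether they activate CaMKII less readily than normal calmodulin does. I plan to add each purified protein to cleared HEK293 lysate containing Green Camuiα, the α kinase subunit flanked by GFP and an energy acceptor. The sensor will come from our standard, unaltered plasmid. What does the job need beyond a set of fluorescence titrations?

Comparing related proteins with a Camui sensor makes me think of the β version. In cleared HEK293 lysate, a sizeable portion of that sensor is smaller than the complete kinase complex. If I were putting a different isoform into the reporter, I would size it next to a singly tagged copy of that isoform and look for cleavage before trusting the curves.

However, all my substitutions are in the calmodulin that I pipette in. The reporter is the established α construct with nothing changed, and it assembles normally in the very kind of lysate I'm using. There is no reason to book a column.

So this is a routine titration. I'll divide one batch of lysate among normal calmodulin and the three variants, keeping free calcium, temperature and sensor concentration constant. Each series will start with no added calmodulin and rise towards saturation. I'll fit the midpoint and maximum response, repeat with independent preparations, and report each variant relative to normal calmodulin. The dilution series can go ahead as soon as the proteins arrive.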